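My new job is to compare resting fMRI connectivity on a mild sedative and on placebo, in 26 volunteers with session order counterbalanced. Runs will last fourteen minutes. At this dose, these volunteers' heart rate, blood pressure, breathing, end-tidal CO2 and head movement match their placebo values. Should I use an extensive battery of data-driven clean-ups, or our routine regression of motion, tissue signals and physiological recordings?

Most people would worry about habituation to the scanner, but counterbalancing covers that. What catches my eye is relying on a single procedure, whose bias wouldn't show in the spread between subjects. Peptide simulations can agree on a wrong structure simply because every repeat is stuck behind one barrier.

The imaging counterpart is ketamine, where ordinary regression gives mostly increases and removing independent noise components can give mostly decreases. The probable explanation needs the drug to add physiological or movement artefacts to one condition. Here heart rate, blood pressure, breathing, CO2 and movement are all unchanged, which is when lighter cleaning is reasonable, and heavier cleaning risks discarding neural signal.

I'll take the routine regression, apply it identically to both sessions, and test Fisher-transformed differences with false discovery rate correction.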